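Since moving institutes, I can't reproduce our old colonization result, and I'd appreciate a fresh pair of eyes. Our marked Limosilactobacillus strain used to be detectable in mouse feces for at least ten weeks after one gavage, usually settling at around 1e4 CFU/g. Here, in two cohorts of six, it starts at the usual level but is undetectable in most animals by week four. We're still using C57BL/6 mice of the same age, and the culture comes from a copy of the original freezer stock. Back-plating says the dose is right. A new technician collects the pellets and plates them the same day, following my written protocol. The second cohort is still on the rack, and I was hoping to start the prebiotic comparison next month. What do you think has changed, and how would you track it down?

Most likely the resident microbiota changed. C57BL/6 mice from different suppliers or facilities carry different lactobacilli, which can outcompete yours. Chow is next, then detection, since 1e4 CFU/g leaves little margin for smaller plated volumes, harsher selection or poorer anaerobiosis.

Check detection this week. Split fresh pellets from cohort two between you and the technician, including some spiked to 1e4 CFU/g, and add enrichment or strain-specific qPCR. Poor spike recovery implicates the assay. If recovery is good and the mice remain negative, the drop in shedding is real. The strain might still persist internally, so when you cull this cohort, plate the forestomach and the contents of each gut segment separately before calling it cleared. Plain MRS will show the resident lactobacilli load.

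Then pilot old versus current mouse source on old versus current chow, with at least two cages each, for four to six weeks. Hold the prebiotic comparison until then. If nothing restores persistence, try antibiotic pretreatment, or dose repeatedly and compare washout.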